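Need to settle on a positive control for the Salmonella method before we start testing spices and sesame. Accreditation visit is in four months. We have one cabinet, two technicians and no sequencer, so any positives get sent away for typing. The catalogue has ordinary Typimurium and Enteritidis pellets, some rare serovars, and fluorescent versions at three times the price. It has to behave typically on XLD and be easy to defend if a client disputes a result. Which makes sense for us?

I'd buy the fluorescent version. With one cabinet and no sequencer, your hardest dispute will be a client claiming that your control contaminated their sample. A tagged strain lets you check that in minutes under a UV lamp, before the isolate goes for typing.

Choose one with a chromosomally integrated GFP marker, since plasmids can be lost, and a certificate showing traceability to a recognised collection, preferably from an ISO 17034 producer. Ask the supplier to confirm that it gives red colonies with black centres on XLD, and check whether you need local approval to hold a genetically modified strain. Black centres can mask fluorescence, so read it on a nutrient agar subculture beside known positive and negative strains.

If the price or paperwork is prohibitive, a rare, H2S-positive serovar such as Nottingham is a sound second choice, although you'd wait for typing to exclude it. Check its history in your products, as spices and sesame carry many unusual serovars. Ordinary Typhimurium and Enteritidis are the hardest to defend, because telling them from a real contaminant could take sequencing. With untagged Typhimurium ATCC 14028, even that may not settle a dispute, since its descendants occasionally occur in food and can match lab stocks exactly. You may still need these serovars for media performance testing under ISO 11133, which is best done separately from sample work.

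Use low-count, single-use pellets, around 10 to 30 CFU, for routine controls. Handle the control last, with its own pipette and rack, disinfect the cabinet afterwards and include a blank with each batch. Record fluorescence for every positive and freeze the isolate.

Order now and book a proficiency test round so that the results arrive before the visit. Verify the method in your actual products following ISO 16140-3, which needs lower spikes than the routine control. Start with the inhibitory spices, because they can suppress any strain you choose. Cinnamon, oregano and allspice typically need a 1 in 100 dilution and cloves 1 in 1,000, while onion and garlic need 0.5% potassium sulphite in the pre-enrichment broth.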